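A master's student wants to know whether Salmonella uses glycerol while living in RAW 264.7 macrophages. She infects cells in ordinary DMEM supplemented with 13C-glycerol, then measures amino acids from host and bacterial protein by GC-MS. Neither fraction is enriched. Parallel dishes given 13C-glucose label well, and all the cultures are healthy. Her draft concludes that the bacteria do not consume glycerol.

**1. Do her controls justify the conclusion?**

They do not. Labelling from glucose validates extraction and measurement, but says nothing about glycerol delivery. With the host also blank, the experiment is uninformative. Her DMEM contains glucose, and in Listeria-infected J774A.1 macrophages as little as 2.5 mM can prevent glycerol from labelling either partner, however healthy the culture.

**2. What should she run next?**

She should expand the cells with glucose, wash at infection, and use only glucose-free medium containing 20 mM [U-13C3]glycerol and 2 mM glutamine thereafter. Harvesting after roughly six hours limits harm to the host. Because support for this comes from a single cell line, she needs a parallel arm with glucose to compare labelling, viability and bacterial counts.

**3. Which outcome would indicate bacterial use?**

After natural-abundance correction, she calculates percentage excess as 100 × Σ(i × fᵢ)/n, where fᵢ is the fraction of molecules with i of their n carbons labelled. Bacterial values well above host values suggest direct use under these conditions. A mutant unable to catabolise glycerol should lose most of that signal.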